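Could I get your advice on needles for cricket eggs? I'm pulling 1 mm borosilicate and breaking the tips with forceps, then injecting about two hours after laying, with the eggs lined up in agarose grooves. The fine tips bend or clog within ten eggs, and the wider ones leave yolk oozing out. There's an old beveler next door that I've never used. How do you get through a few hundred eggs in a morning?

Go and use the beveler. A beveled tip enters cleanly with an opening large enough to resist clogging, which addresses both problems. Prepare 10 to 15 needles the day before, so a blockage only costs you a quick swap.

1. Pull a shorter, stiffer taper. Long tips flex against the chorion, so reduce heat or pull strength in small steps. Glass with an internal filament makes backfilling easier.

2. Bevel at about 20 to 25 degrees. Wet the plate, lower the needle under magnification until it just touches, and grind briefly before checking. Start with an opening around 10 µm and go smaller if eggs leak. Rinse away the grit, and ask next door for a demonstration if you can.

3. Clear the injection mix. Spin it at top speed for ten minutes and backfill 2 to 3 µl from the top. A little dye lets you see each delivery.

4. Support the eggs. Use snug grooves and just cover the eggs with saline, which also stops the tip from drying. Your timing is fine, and hourly collections will keep later batches the same age.

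5. Inject shallowly and sparingly. Go just into the yolk, deliver a few nanoliters at most, pause, and withdraw along the same line. Keep slight positive balance pressure so yolk cannot enter the needle.

6. Work in batches of about 50. Move the dish between eggs, and change any needle that a clearing pulse or two won't rescue. At two or three eggs a minute, 300 take roughly two hours plus setup.

Try a few tip sizes on 20 eggs each first. Bending means the taper is too long, leakage on entry suggests a wide or ragged tip, and leakage after the pulse suggests too much volume. Keep uninjected eggs to compare survival.

If the beveler is dead, brush fine tips against a coverslip edge under the microscope and keep those with slanted breaks, or buy beveled needles.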